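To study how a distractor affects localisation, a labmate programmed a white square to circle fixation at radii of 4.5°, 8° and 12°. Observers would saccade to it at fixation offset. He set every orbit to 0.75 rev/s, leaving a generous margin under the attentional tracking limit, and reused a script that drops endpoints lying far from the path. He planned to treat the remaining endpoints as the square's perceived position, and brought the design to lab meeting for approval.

The review found that his margin protected tracking but did not protect saccades. These become short, scattered and curved at speeds that attention handles easily. On his widest orbit he should expect about 30% undershoot, which his filter would disguise. Because the cause seems to lie partly in programming the movement, the inward error cannot be read as perception.

The main revision was to choose speeds by gain, the ratio of saccade amplitude to radius R. At f rev/s, the square travels at v = 2πRf, and gain approximates 0.39 + 0.56 exp(−0.010v). His single rate therefore meant three different speeds, about 21, 38 and 57°/s. He should judge what minimum gain g his question allows and solve v_max = −100 ln[(g − 0.39)/0.56]. Accepting 0.85 gives roughly 20°/s, and f_max = v_max/(2πR) then gives about 0.7, 0.4 and 0.26 rev/s. Keeping one rate would mean using 0.26.

Next he needs a pilot, since the undershoot is better established than its dependence on linear speed. It should include stationary squares and rates straddling each ceiling, with the square erased at saccade onset to restrain adaptation and the path filter disabled. He should refit the curve with random effects for observers, ask whether radius improves the fit, and move the ceilings accordingly. For each person, he should also check gain, fit peak velocity = a√amplitude on stationary trials, and look for moving trials that fall beneath it.

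Direction needs its own analysis. At 12° and no more than 0.5 rev/s, saccades should point to where the square was roughly 80 ms before they began, while lags at higher rates vary greatly by observer. He can anticipate a directional standard deviation near √[6.5² + (360f × 0.087)²] degrees.

Finally, the review advised against two shortcuts. Even large discrete jumps help only partly, and a stationary landing marker would make the endpoint report the marker. Faster conditions would be better served by a perceptual judgement with the eyes held still.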